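**When a fitted difference misleads**

A larger fitted rate constant seems to show that one plastic equilibrates with a pollutant faster than another. However, uptake often starts with a burst. A single exponential forced through zero accommodates that burst by raising its rate constant, sometimes reversing the order of the materials.

A high dengue prevalence, inferred from blood counts at a new clinic, can be equally deceptive. Some methods assume that infected and uninfected patients each look the same everywhere, and so probably translate other differences between clinics into extra cases. Both calculations charge an unmodelled effect to the quantity being sought.

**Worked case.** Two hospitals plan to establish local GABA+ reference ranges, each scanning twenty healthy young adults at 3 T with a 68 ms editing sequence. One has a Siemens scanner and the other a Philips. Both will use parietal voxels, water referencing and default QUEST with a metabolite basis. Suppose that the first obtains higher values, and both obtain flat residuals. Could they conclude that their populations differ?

One incomplete model is being applied in two settings. If what it omits varies between them, the resulting errors also vary, and resemble a real difference.

Like the burst, macromolecules at 3.0 ppm have no term of their own. Neither does a feature at 3.2 ppm which, like the patients' blood counts, depends on the site, being strongest in Siemens data. The GABA component probably stretches across both, flattening the residual and raising the first hospital's values. No population difference has been shown.

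The fits must be assessed by what each component includes, however small the residual. Plot mean data, components, baseline and residual separately for each vendor. Add a macromolecule Gaussian at 3.0 ppm, 14 Hz wide and scaled to two protons, under a stiff baseline. Report its sum with GABA after checking that neither extends over 3.2 ppm, but compare populations only after calibrating the scanners on shared volunteers, since Siemens values tend to run higher even with sound fits, possibly because of water reference scaling.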